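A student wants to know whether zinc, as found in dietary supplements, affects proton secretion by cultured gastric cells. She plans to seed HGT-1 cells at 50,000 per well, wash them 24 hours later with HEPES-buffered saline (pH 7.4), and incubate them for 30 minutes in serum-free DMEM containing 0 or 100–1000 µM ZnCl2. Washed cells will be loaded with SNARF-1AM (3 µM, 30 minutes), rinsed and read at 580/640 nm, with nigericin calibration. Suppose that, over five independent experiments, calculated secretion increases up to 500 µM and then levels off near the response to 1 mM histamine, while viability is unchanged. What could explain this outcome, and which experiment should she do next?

Let's start with what SNARF sees: intracellular pH. Our calculated secretion means that the cells became more alkaline, which could reflect the gastric H+/K+-ATPase or sodium/proton exchange. Either could produce a shift this large, so matching histamine doesn't identify the route.

Could zinc distort the dye directly? We wash before loading, read a ratio, and expect very little free cytosolic zinc, so that is unlikely. Unchanged viability also argues against gross damage.

We should be more careful with the plateau. DMEM contains phosphate and bicarbonate, which can precipitate zinc at these upper doses. Levelling near histamine fits a cellular ceiling, but we should measure dissolved zinc in centrifuged medium before calling it saturation.

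Our likeliest reading is that zinc stimulates proton export, perhaps through receptor signalling that outlasts the wash. Next, she should compare vehicle, 500 µM zinc and histamine, each with and without the pump inhibitor SCH28080, with the exchange inhibitor EIPA in parallel. If SCH28080 removes both responses relative to inhibitor-only wells, we have evidence for gastric pump activity and can pursue the receptor. If only EIPA removes zinc's effect, we are looking at cellular pH regulation instead.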